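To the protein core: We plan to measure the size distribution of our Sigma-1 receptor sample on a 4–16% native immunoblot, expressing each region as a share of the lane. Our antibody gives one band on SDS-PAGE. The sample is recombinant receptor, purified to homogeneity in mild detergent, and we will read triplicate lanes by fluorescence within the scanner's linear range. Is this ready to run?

Saturation is the usual worry with densitometry, but you will be working within the linear range.

I did pause over using an antibody in a different format from the one that vouched for it. Under new conditions, a label can pick out other things in a mixture, which then get counted as its target. On heavily loaded native blots of RIPA lysate, for instance, a strong top band can look like a large Sigma-1 receptor complex yet persist in knockout cells, so only the middle and lower regions are counted.

That error requires something besides the receptor for the antibody to bind, and your sample contains no other protein. A high band in your lanes will be receptor in a large assembly. Send the sample over, and we will run it as planned, including every region in the lane total.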